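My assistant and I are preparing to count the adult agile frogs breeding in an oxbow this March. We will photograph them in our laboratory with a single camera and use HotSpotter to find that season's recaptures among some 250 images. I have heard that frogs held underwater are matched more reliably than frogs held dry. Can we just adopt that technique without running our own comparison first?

Yes. For adult agile frogs photographed indoors with one camera and matched by HotSpotter within a season, at your scale, underwater holding puts the right image first almost without fail. Dry holding misses first place about 5–20% of the time, and free swimming about 20%.

The grip standardises posture, so the leg markings correspond between pictures. The odds are that water contributes by suppressing skin shadows, which the software matches on dry animals but not on submerged ones. Background pattern is perhaps responsible for a good share of the dry shortfall, though I doubt it covers the whole gap.

Set out shallow, clean water over a plain base. Your assistant should hold each frog by its ankles, back facing up, and dip it briefly while gently bringing the hind legs back to the same position. One good way to shoot is from directly above, without flash or direct light.

Save a side-by-side comparison for a change of species, software or lighting, or for matching between years. This March, use underwater holding from the first frog.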